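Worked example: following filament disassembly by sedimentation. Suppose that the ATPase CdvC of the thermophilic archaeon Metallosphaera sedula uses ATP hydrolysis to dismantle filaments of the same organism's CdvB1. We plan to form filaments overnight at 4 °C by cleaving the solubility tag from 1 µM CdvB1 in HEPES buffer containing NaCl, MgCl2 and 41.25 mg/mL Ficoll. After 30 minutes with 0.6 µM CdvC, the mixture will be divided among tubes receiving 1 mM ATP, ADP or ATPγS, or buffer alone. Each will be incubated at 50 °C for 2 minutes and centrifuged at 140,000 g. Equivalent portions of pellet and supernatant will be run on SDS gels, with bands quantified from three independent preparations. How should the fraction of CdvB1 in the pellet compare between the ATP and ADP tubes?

The obvious expectation is that less CdvB1 will pellet with ATP. Filaments sediment at 140,000 g, whereas released subunits stay in the supernatant, and ADP cannot power their release.

Could two minutes at 50 °C be too little for an enzyme from an organism that grows near 75 °C? CdvC will run below its top speed, but it has little to do. At 0.6 µM it can form up to 0.1 µM hexamer, or one for every ten CdvB1 subunits. Removing just one or two subunits per hexamer per minute would release roughly 20 to 40% of the protein, enough to see on a gel. For the difference to vanish, the enzyme would have to be almost inactive, which is unlikely at this temperature. Any filament loss caused by warming itself is shared by both tubes.

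The expectation therefore holds. The ADP tube should resemble the buffer and ATPγS tubes, while the ATP tube should have a smaller fraction of CdvB1 in the pellet and correspondingly more in the supernatant.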